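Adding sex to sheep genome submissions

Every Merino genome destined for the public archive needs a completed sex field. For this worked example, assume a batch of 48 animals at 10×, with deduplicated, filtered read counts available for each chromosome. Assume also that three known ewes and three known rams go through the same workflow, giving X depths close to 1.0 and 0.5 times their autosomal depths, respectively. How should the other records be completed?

The customary cutoffs for relative X coverage (Rx), 0.80 for XX and 0.60 for XY, can strand females without a call when processing lowers the ratio. Modern ewes, for instance, cluster around 0.75 after BWA-MEM mapping to Oar_v4.0 and filtering at mapping quality 20. This batch's controls land where theory puts them, so that problem is absent.

1. File the six control values with the submission, because they justify using the ordinary thresholds for this workflow.
2. Divide read counts by chromosome lengths to correct for size. Obtain Rx by dividing the result for X by the mean result for the autosomes.
3. Measure precision by comparing X with each of the 26 autosomes. The standard deviation of those ratios divided by √26 is the SE.
4. Mark an animal as undetermined if Rx ± 1.96 × SE touches the range from 0.60 to 0.80, since its evidence is ambiguous.
5. Submit the rest under the customary rule, as female when the whole interval exceeds 0.80 and male when it lies below 0.60.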